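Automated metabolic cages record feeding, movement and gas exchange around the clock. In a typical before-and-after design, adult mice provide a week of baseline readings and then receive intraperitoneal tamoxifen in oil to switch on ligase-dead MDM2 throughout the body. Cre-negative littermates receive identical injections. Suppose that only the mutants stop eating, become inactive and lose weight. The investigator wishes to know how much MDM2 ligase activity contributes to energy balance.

Readings taken after induction reflect the allele, the dosing procedure and any interaction between them. Baselines and injected littermates both miss that interaction, because neither combines stabilized p53 with an abdominal injection. Together, these can injure the gut and drive an otherwise viable mouse to a humane endpoint. The cages then record intestinal illness that is easily mistaken for metabolic failure.

The remedy is to change the route while holding the dose constant. With protocol approval, give mice over 20 g tamoxifen under the skin of the back: 3 mg once, then 2 mg daily for three days. Weigh them daily. In companion animals, examine the intestine and confirm allele switching and p53 accumulation five and ten days after the first dose. Measure plasma lipase, ALT and AST too, since pancreas and liver may still be affected.

If the collapse disappears while recombination remains comparable, it depended on delivery. This guidance rests on few animals carrying one allele, so run a small pilot before filling the cages.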